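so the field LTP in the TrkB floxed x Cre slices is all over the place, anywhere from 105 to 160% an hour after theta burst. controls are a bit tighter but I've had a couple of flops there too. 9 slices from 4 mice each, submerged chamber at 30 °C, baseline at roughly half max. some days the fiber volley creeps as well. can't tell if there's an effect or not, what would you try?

I'd fix the recording stability first, because a creeping fiber volley and failed controls suggest that technical noise could be hiding an effect. With four mice per group, you can't yet call it either way.

These are the causes I'd work through, likeliest first:

1. Stimulation or recording conditions are drifting. Anchor the slice, keep the bath level steady and temperature within about 0.5 °C, and use a constant-current stimulator. Require 20 to 30 minutes of baseline with less than 5% drift, and exclude recordings whose volley changes by more than about 10%, blind to genotype.
2. Slice health varies. Submerged slices easily run short of oxygen, so perfuse at 3 to 4 mL/min, ideally with flow underneath. Allow 90 to 120 minutes of recovery, and use a consistent dorsoventral level.
3. Induction is inconsistent. Set the baseline at 30 to 40% of maximum slope, below population spike threshold. Assuming CA1, try ten bursts of four pulses at 100 Hz, 200 ms apart, given three times at 20 second intervals. Pilot this in controls, since stronger induction can mask TrkB dependence.
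4. Deletion varies between mice. Suspect this if mutant values cluster by animal. Save slices for a full-length TrkB blot, and check for germline recombination in both groups.

The quickest check is to plot your existing LTP values against volley change, marked by mouse and day. Tracking with the volley points to drift, while bad days for both genotypes point to the preparation. In new recordings, add a second, unstimulated-during-theta control pathway, which should stay flat.

Once controls reliably reach about 140 to 160%, interleave genotypes blind. Plan on six to eight mice each with two or three slices per mouse, and analyze the initial slope at 50 to 60 minutes with mouse as the unit. If controls remain erratic, try an interface chamber.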